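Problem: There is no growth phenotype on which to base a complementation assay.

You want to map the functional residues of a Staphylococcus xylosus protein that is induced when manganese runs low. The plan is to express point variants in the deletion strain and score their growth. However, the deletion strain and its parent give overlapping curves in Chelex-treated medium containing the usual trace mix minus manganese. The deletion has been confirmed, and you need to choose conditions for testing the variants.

Possible cause: The trace mix supplies iron, and 1 µM can be enough to rescue a mutant that handles manganese shortage badly. Under those conditions, even an inactive variant would appear functional.

Remedy: Supplement the treated medium with only 1 mM MgCl₂ and 100 µM CaCl₂. Grow both strains in it overnight, then dilute 1:100 into five versions: unchanged, with manganese, with iron, with zinc, and with all three, using 1 µM of each metal. If the parent hardly grows, supply the least metal that gives a readable curve.

Divide the mutant's blank-corrected optical density by the parent's before the plateau. Look for a ratio below one that moves toward one with manganese. Recovery with iron as well does not disqualify the gene.

Before scoring variants in the depleted medium, confirm that manganese is responsible, since several metals are missing. Calprotectin should reproduce the defect, whereas calprotectin unable to bind manganese should not.

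Iron masking is documented for only one gene in one species. Your iron-only culture will show whether it explains this problem.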